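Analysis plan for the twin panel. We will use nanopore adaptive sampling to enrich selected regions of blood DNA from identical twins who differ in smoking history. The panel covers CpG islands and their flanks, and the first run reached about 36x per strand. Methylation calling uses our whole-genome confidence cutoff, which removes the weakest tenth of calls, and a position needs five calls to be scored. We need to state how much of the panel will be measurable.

Low-confidence calls cluster at particular positions, so mean depth cannot predict panel completeness. In the first run, we will count positions with at least five calls before filtering but fewer than five afterward. We will divide by all positions, separately for islands and flanks, and list those that started below five on their own. Provisionally, we allow for losing about a tenth of island positions, apparently mostly unmethylated ones. That allowance rests on thin whole-genome evidence, and our panel counts will replace it before we sequence more twins.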